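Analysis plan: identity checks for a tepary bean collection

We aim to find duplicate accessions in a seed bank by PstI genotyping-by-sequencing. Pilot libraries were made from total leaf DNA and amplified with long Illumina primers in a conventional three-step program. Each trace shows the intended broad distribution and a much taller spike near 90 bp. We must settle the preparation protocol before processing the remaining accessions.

Size alone cannot identify the spike as primer dimer. In common bean, a similar product depends on mitochondrial DNA, apparently through partial primer annealing. Because that evidence covers one species, we will process total, mitochondrial, chloroplast, nuclear and lambda DNA alongside water. Product in lambda or water will implicate reagents. If only total and mitochondrial DNA yield it, we will wash ground leaf in buffer containing 0.5% Triton X-100, extract the pelleted nuclei, and use two-step PCR with annealing and extension at 72°C. We will judge suppression before size selection.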